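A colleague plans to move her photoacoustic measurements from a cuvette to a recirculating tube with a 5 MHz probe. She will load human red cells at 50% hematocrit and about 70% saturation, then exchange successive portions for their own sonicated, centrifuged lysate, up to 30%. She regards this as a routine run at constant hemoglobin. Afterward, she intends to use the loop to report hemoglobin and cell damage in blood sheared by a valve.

The run will not read as constant hemoglobin. In suspensions like these, apparent total hemoglobin falls with spun lysate, by around a third at 30%, while estimated saturation changes little. Reduced scattering is one untested explanation, and hemoglobin discarded with the debris is another. Since a valve discards nothing, her exchange series could be a misleading standard for sheared blood. I would revise the plan as follows.

1. Measure the unlysed suspension in the loop first. Without this baseline, lysate looks like low hematocrit.
2. Record 700 and 905 nm amplitudes, normalize to fluence and gain, and solve the two absorption equations. Add oxyhemoglobin and deoxyhemoglobin to get T, calling the baseline T0.
3. For the exchange series only, estimate the lysate fraction as 1 − T/T0. This has not been checked against a standard hemolysis assay. It often misses a few percent and can err by about ten points at higher fractions.
4. Before any valve run, make the comparison that matters most. Freeze-thaw some suspension, confirm lysis by microscopy, discard nothing and mix it 30:70 with intact suspension.
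5. Confirm that this mixture and the unlysed control contain equal hemoglobin, using an assay that lyses all cells.
6. Compare their amplitudes in three preparations, matching oxygenation, temperature, mixing, flow and tube position.
7. Include a 30:70 saline dilution. It must clearly lower the signal, or the setup cannot answer the question.

If the unspun lysate also lowers the signal, that does not prove scattering, but she must stop reading T as total hemoglobin. She should then try calibrating lysis with unspun standards and validate the curve against a free-hemoglobin assay in sheared samples. If only saline lowers it, she should keep her hemoglobin calibration up to 30% lysis and measure valve damage from free hemoglobin in the supernatant.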